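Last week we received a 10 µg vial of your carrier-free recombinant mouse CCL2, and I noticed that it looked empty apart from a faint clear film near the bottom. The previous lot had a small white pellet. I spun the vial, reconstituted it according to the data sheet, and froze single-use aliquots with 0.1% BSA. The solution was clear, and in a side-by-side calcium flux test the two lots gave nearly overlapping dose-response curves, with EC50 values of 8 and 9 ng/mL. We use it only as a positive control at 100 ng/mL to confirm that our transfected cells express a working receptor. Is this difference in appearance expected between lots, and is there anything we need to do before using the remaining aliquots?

Yes, this difference is expected, and you can use the remaining aliquots as they are.

Ten micrograms of protein is very little material, and without a carrier it often dries as a thin, transparent film that is easy to miss. A visible white pellet often consists largely of buffer salts or other solids, and its appearance varies with fill volume and drying conditions. It is therefore a poor guide to how much protein is in the vial.

Your side-by-side test is the best evidence that all is well. EC50 values of 8 and 9 ng/mL are within normal assay variation, and the overlapping curves show that you recovered the expected activity. At 100 ng/mL you are more than tenfold above the EC50, which should give a near-maximal response with either lot, so there is no need to adjust the concentration or repeat the comparison.

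Spinning the vial and freezing single-use aliquots with BSA were the right steps. For routine use:

- Keep the aliquots at the temperature given on the data sheet, ideally -80 °C for long storage, and avoid frost-free freezers because they warm periodically.
- Thaw each aliquot on ice, mix gently and spin briefly to collect the liquid.
- Make working dilutions on the day in buffer containing 0.1% BSA, preferably in low-binding tubes, because dilute chemokines stick to plastic.
- Add CCL2 to previously unstimulated wells, since the receptor desensitizes quickly and a second addition gives a smaller signal.

If a future vial looks empty, spin it and reconstitute it just as you did this one, rinsing the solvent over the lower walls to recover the whole film.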